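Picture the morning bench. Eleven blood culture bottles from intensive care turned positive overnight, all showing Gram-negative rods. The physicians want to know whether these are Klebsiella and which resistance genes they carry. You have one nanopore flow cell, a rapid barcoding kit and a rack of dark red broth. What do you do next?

All that red tempts you to strip out the patient's cells. But the incubator has done your enrichment, and typically only 30–40% of the sequence is human. Divide one by the microbial fraction, and perfect depletion buys you about 1.6-fold. It can also, though not invariably, give you dirty DNA that destroys your only flow cell. So extract the broth as it comes, using an inhibitor-removal kit such as BiOstic. If A260/230 is under 2.2, bead-clean and recheck before pooling. Then let the computer throw away the human reads.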